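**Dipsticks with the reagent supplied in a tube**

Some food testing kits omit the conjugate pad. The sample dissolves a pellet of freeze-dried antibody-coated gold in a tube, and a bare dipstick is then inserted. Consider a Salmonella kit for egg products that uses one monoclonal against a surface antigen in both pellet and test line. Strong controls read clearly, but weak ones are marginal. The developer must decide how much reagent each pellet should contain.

Packing the pellet with detector is not a dependable solution. Binding begins in the tube, and antigen whose epitopes are already occupied may cross the line uncaptured. Repeated epitopes and removal of free antibody do not guarantee protection. Yet some same-antibody assays, including Salmonella strips, can improve up to a background limit of OD 4–6, whereas others peak around OD 0.5. Laboratories differ for reasons that remain untested, so each kit needs its own measurement.

Establish the lowest antibody loading that protects OD 1 gold from salt aggregation. Prepare blocked, washed conjugates at half, one, one and a half, and two times this value, and reject any with aggregated spectra. From each, dry equal volumes at OD 0.5, 1, 2, 4, 6 and 8. Test every combination at least twice with blank and weakly positive egg samples, using a constant sample volume.

Select the most intense stable formulation whose blanks remain clear, widening the ranges if it lies at an extreme. Verify its detection limit with replicate dilution series.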